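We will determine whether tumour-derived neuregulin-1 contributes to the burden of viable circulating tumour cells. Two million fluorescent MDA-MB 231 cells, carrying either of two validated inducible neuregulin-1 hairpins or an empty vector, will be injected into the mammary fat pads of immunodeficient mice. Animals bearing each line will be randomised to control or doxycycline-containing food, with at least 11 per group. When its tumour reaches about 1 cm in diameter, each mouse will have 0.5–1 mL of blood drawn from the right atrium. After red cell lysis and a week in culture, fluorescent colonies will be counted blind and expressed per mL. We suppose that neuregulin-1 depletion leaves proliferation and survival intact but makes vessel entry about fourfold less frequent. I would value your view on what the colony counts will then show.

Circulating tumour cells are cleared within roughly minutes to hours, whereas your tumours grow over weeks. Their concentration should therefore track the current entry rate, and right atrial blood samples them before the lungs filter them out. With growth unchanged and tumour size matched, quartering entry should quarter that concentration.

Low counts could blur this. Your draw takes roughly a third to two-thirds of the blood volume. If controls yield, for illustration, 20 colonies each, eleven mice give about 220 against 55, comfortably beyond counting noise. Yields would have to fall to around one per mouse before this became limiting. Tens of colonies will neither exhaust the medium nor merge much within a week, and lysis and plating losses should be proportional in both groups.

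Knockdown will fade in culture without doxycycline, but the number of founding cells is already fixed, and you suppose no growth or survival effect. Any action of doxycycline itself, such as metalloproteinase inhibition, will show in the empty vector groups.

I expect roughly fourfold fewer colonies per mL with doxycycline for both hairpins, and little change with empty vector. That would support a contribution of neuregulin-1 to viable circulating cell burden, although the counts alone would not identify entry as the affected step.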